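Why would a signal outlast its supposed source? I've been reading about a lipid-tagged oligonucleotide drug whose albumin-sized peak in plasma can persist without albumin. Other proteins of about that size may be holding it, though which ones is unconfirmed.

Then there are selections for DNA that cuts itself. A band can appear at the cut product's position with no cutting at all, because salt folds certain full-length strands into compact, fast-running shapes. Both readouts merge different things that move alike.

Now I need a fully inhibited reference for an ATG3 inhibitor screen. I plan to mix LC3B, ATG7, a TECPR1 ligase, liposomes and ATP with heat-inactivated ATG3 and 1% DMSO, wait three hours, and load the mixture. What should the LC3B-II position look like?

I too am reading one location, and whatever else lands there will remain when the intended product is gone. Losing ATG3 resembles losing albumin, so the position may well be occupied. A complete inhibitor could then look partial.

ATG7 still has ATP, and makes soluble AMPylated LC3B, which can run with LC3B-II. I can't predict how much. I'll centrifuge every reaction at 180,000 × g for 30 minutes, run matching proportions of pellet and supernatant, and score the fast pellet band against total LC3B. My reference should show only background there. I'll confirm it against a tube without ATG3, since dropping ATP would erase both forms and conceal the problem.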